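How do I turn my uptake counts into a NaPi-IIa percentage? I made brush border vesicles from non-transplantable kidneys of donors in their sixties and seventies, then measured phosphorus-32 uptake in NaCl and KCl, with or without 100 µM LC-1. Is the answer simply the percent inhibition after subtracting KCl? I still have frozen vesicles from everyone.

No, that gives total SLC34 activity. Although published as a NaPi-IIa inhibitor, LC-1 hits NaPi-IIb and NaPi-IIc too, adding roughly 20–40 percentage points. At your donors' ages, that could double the estimate.

Thaw more vesicles and run vehicle (V), the selective NaPi-IIa blocker BAY-767 (S) and LC-1 (P) together, titrating both drugs up to 100 µM to check for plateaus. After KCl subtraction, your answer is 100 × (V − S)/V. LC-1 then splits what remains into NaPi-IIb/c, 100 × (S − P)/V, and non-SLC34 transport, 100 × P/V.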